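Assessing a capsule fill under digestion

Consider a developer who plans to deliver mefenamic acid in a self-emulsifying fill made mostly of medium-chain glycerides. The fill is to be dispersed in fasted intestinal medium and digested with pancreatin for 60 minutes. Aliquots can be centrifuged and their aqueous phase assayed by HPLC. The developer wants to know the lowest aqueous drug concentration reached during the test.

Most people would assay before digestion and at the end, expecting a steady decline. Yet in a lipid-rich medium-chain formulation, tolfenamic acid and its decyl phenylalanine ester salt pass into dense oil and some precipitate within minutes of enzyme addition. With the salt, most drug is aqueous again after an hour, so those two assays conceal the fall.

That behaviour is not established for mefenamic acid, so check for it. In replicate runs, sample just before enzyme and at 5, 15 and 60 minutes. Inhibit lipase at once and centrifuge all tubes alike; 9,800 g for 15 minutes at 37 °C works. Leave behind any oil above the pellet, and correct concentrations for dilution. A 5- or 15-minute result clearly beneath both ends shows that the endpoint overstates the minimum.

Is the 5-minute sample sure to catch the bottom? No. You can rely on a clear, replicated dip as evidence that endpoint sampling is inadequate, but 5 minutes is only the first time to try. Adjust it to your time course, and report the lowest measured concentration with its sampling time.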